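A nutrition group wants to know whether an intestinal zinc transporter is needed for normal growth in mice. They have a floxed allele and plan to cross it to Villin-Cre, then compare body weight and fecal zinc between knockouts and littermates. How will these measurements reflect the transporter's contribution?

Suppose a fraction e of crypts escapes recombination. With normal uptake N and mutant uptake M, total uptake is roughly eN + (1 − e)M. If that meets the animal's needs, growth looks normal, so testing necessity requires e near zero.

Drivers differ in e. For Lsd1, Tg(Vil1-cre)20Syr can spare a third or more, whereas JAX 021504 deletes fully. Start with the latter. Before expanding, stain every intestinal segment in several knockouts, calculate e as transporter-positive crypts divided by crypts scored, and switch drivers if patches recur. Compensation is inferred and laboratories' results are mixed, so check your own allele.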